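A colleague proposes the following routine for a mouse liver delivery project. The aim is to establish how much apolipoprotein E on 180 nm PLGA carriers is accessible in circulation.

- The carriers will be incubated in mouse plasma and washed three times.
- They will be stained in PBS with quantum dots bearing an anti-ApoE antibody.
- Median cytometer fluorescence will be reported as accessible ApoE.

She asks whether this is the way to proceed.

Add a parallel stain in 50% ApoE-depleted mouse plasma, because a PBS stain may greatly overstate binding in blood. For corona IgG on polystyrene and silica, this kind of probe gives only about 5–20% of its buffer signal in target-depleted human serum. For PLGA in mouse plasma, that is a risk to check.

Titrate the probe in both media for an hour at 37 °C with agitation, read unwashed against probe-only blanks, and compare plateaus. Exclude free probe by scatter threshold, and use enough carriers to lift side scatter above background. Keep that concentration fixed, including after washes, since every event sums many particles.

If the plateaus agree, keep the PBS value. If plasma is lower, expose one aliquot to depleted plasma for an hour, wash, and stain in PBS, to test for epitope loss or lasting coverage. Stain another in PBS, wash, and read in depleted plasma, to test for optical interference or probe loss. Two normal readings mean that plasma hinders binding. Report each plateau with its medium, and measure hepatocyte uptake directly.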